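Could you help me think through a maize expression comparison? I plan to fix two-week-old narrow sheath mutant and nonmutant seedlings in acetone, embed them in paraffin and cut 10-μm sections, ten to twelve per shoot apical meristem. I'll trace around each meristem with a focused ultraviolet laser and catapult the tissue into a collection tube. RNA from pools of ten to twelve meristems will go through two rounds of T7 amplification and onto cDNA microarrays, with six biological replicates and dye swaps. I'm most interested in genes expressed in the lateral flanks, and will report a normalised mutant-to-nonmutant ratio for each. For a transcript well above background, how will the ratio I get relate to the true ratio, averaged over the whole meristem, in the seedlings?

The transcript starts in a living meristem, where acetone rapidly halts metabolism and precipitates RNA in place. Some RNA is lost or fragmented during embedding, but similarly in both genotypes. Ten to twelve sections span 100–120 μm, roughly the width of a seedling meristem, so the series should sample nearly all of it, provided the small grazing sections at either end are collected.

At the cut, the ultraviolet laser destroys a strip of tissue, and the flanks lie near that edge. However, a focused beam damages a track roughly one to a few micrometres wide, less than one cell diameter, and fixed, dehydrated cells cannot mount a wound response. Even a 2 μm rim lost from a profile of 50 μm radius is only about 8% of its area, and tracing just outside the surface loses less. Flank domains extend several cells inward. To distort a ratio substantially, the laser would have to remove much of the expressing domain, and unequally between genotypes, which is unlikely.

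Tissue that misses the cap or RNA left on the extraction column mainly lowers yield. Two rounds of T7 amplification then leave 5′ sequence behind and favour some transcripts over others, but a given transcript meets much the same bias in both samples, so this largely divides out. Dye swaps deal with labelling bias. On the array, related transcripts can bind the same cDNA spot and pull the ratio towards one. For a strong, unsaturated signal, this is usually modest unless an abundant close paralogue exists.

The measured ratio should therefore track the true whole-meristem ratio in direction and approximate size, probably with some compression of large changes. Flank transcripts will be represented. A change confined to the flanks will look smaller if the gene is also expressed elsewhere, but that dilution belongs to the true whole-meristem average too.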